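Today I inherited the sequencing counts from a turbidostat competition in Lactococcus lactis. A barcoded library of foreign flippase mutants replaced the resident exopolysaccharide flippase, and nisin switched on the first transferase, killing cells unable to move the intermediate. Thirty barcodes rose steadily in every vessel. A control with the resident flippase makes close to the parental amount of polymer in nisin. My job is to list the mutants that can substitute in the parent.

Counting barcodes still measures growth with pathway entry set by nisin. A weak mutant can win there and die when the transferase has its own promoter. Nor can I read the control's small polymer shortfall as the extra work awaiting each mutant. If later steps cap output, similar yields could hide quite different precursor supplies, although that explanation is untested.

I will retransform the polymer-producing hits individually and check yield per biomass and morphology against both the parent and the control.

The list itself must come from a host with native transferase regulation and an inducible backup of the resident flippase. Keeping the backup on during construction, I will install every candidate at the resident flippase locus, behind its original promoter and ribosome-binding site. Then I will spot dilutions and score colony size and backup-off counts divided by backup-on counts, including resident and unmutated foreign flippases as references. Candidates that pass must still grow and make polymer once the backup is deleted.

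Enrichment and native-background rescue get separate columns, and the second may be much shorter.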